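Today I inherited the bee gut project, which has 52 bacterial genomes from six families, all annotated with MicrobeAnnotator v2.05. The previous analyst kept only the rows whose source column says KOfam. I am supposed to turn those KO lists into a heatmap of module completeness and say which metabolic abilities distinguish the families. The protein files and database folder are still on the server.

That source label doesn't guarantee a good match. This version accepts any hit to a profile without a bit score threshold, so plotting now could show pathways the bacteria don't have. I'll find the KOs without numeric thresholds in that database folder's metadata and drop them from all 52 lists, whatever their label. Where I need one, I'll score its profile's own training sequences and restore only hits reaching their minimum. If that proves impossible, modules relying on it get marked unassessed. Completeness gets calculated only after that.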